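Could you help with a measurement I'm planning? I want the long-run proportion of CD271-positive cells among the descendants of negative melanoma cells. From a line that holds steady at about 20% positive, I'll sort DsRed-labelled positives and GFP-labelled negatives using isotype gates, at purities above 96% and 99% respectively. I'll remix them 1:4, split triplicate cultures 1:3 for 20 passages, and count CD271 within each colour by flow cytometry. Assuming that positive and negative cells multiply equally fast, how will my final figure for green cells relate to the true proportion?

Sorting and isotype gating grew up around blood cells, which come in suspension and often have distinct, stable marker classes. Your melanoma cells need detaching and may move along a continuum of CD271 expression. Use the same gentle harvest and gate throughout, with colour-matched controls, so that "positive" keeps its meaning.

The positives contaminating your green sort could mislead you if they outgrew the rest. With equal multiplication, however, their descendants remain under 1% of green cells, so they shift the result by less than about one percentage point. Impurities in the red sort stay red.

Switching could also be too slow to equilibrate. Twenty 1:3 splits allow about 32 doublings, so a substantial shortfall would require memory of the starting state lasting tens of generations. You can see this directly, because green would still be rising and red would remain more positive.

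Your final green figure should therefore be a good estimate of the true proportion, within about a point plus measurement error once it has plateaued. If the cells interconvert freely, expect both colours to approach 20%. If green is still climbing over the last few passages, treat it as a lower bound.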